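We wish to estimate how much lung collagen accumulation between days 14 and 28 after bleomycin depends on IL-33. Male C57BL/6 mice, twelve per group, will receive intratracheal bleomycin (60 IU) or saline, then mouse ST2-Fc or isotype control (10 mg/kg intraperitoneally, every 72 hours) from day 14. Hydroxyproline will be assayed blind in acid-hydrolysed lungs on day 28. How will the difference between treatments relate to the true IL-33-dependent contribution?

Let's ask what the assay actually sees. Acid hydrolysis releases hydroxyproline from old and new collagen alike, so each day-28 value includes normal lung collagen, whatever accumulated by day 14, and the net change afterwards. Treatment starts on day 14, so the first two parts should be equal between the bleomycin groups and cancel when we subtract. Elastin and plasma proteins such as C1q contribute a little, but they would need to change enormously to rival collagen. Expressing results per lung avoids distortion from oedema.

Could that shared background hide an effect? Much of the fibrosis is already present by day 14. As a rough illustration, if normal lung is 100 units, day 14 is 160 and day 28 is 190, halving late accumulation changes the total by only 15 units. With a standard deviation of 25 and twelve mice per group, the standard error of the difference is about 10. That limits precision without biasing the subtraction.

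Could we get a difference if IL-33 contributed nothing? The isotype and saline groups cover most nonspecific effects, so we should see approximately zero. Could we miss a real contribution through poor blockade? About 250 µg of decoy every three days should greatly exceed the available IL-33, and injured lung is leaky. Some very local signalling may escape, but we have no particular reason to expect most of it to.

So the isotype-minus-ST2-Fc difference should be a reasonable estimate of the absolute IL-33-dependent net accumulation over days 14 to 28, erring low if neutralisation is incomplete. It includes effects on both deposition and removal. A null result would argue against a large late contribution, while saying nothing about earlier IL-33 action. To express the difference as a fraction of accumulation during that window, we would also need a day-14 cohort.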